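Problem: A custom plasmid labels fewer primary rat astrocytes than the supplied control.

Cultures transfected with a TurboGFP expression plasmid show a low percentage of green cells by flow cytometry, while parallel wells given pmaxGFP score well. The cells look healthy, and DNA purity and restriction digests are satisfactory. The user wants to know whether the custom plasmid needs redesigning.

Possible cause: The two GFPs are related but not interchangeable. Substituting nonaggregating TurboGFP for the control's aggregating GFP dims cells, leaving more of them hidden in autofluorescence. The control therefore looks more efficient even at equal delivery.

Action: Equalize the reporters before redesigning anything.

1. Transfer the custom reporter and its translation start context into the control backbone, preserving its position in the transcript.
2. Transfect astrocytes with equimolar custom plasmid (A), modified control (B) and original control (C). Gate against a nonfluorescent plasmid, and repeat on other days.
3. Compute same-day ratios of both percent positive and intensity. A/B reflects the vector, and B/C reflects the reporter.

Interpretation: When A and B are alike and C exceeds both, the insert accounts for the difference. When B exceeds A, investigate the promoter and intron. Overlapping positive and negative peaks make percentages especially dependent on brightness.

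Limits: Supporting data are sparse, so determine B/C in your own cultures. Confirm suspected delivery problems by nuclear plasmid qPCR. Simply verifying that transfection occurred requires no recloning.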